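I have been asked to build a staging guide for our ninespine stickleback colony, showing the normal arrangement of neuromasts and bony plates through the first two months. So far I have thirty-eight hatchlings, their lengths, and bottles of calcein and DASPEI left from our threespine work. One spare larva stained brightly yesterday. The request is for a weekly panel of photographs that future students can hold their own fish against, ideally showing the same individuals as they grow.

Using the same individuals would mean eight DASPEI baths each. In threespines, repeated exposure is said to make neuromast labelling unreliable. If that carries over, my older panels would omit real organs, and students would learn those gaps as normal anatomy. Yesterday's larva tells me only that a first bath works.

I will reserve six fish for the bone panels, giving them only 0.2% calcein for 10 minutes weekly, with two washes. The remaining thirty-two will supply four newcomers a week. Each gets calcein, then 0.025% DASPEI for 15 minutes the next day, a rinse and a photograph, and goes into a retirement tank. My captions must explain that the neuromast panels show different animals.

This may prove overcautious. The original observation is unquantified, other labs have had mixed results, and mine is another species. I will check with extra siblings, restaining them for the full two months beside first-time fish of the same stage. Only if their counts agree will I trust a neuromast series from one animal.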